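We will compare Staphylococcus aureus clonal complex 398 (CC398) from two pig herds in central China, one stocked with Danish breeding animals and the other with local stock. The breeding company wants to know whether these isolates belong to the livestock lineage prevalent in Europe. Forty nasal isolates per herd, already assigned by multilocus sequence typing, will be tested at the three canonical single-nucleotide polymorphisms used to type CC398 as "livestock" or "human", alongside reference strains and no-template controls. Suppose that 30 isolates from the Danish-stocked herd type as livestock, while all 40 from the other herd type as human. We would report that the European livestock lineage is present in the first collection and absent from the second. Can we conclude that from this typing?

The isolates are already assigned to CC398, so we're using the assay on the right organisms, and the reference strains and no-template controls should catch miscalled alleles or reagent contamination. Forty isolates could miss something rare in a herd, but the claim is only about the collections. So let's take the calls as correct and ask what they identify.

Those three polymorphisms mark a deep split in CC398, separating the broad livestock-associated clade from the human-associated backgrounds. That livestock clade is what people mean by the CC398 lineage prevalent in European pigs, and the assay was built to pick it out. With the controls behaving, 30 livestock calls give us 30 members of it, wherever the animals are now housed.

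Could the word "human" be misleading us about the other herd? It seems an odd result for 40 isolates from pigs' noses, and three positions can't tell us which host a strain is adapted to. Local pigs might well carry their own branch of CC398 that lacks the livestock alleles. But suppose they do. Those isolates would still fall outside the European lineage, which is all we're saying about them. We'd only get into trouble by claiming that the herd has no animal-adapted strains, or that workers infected it, and the proposed report does neither. Nor does it say how the first herd acquired its bacteria, so we don't have to reconstruct that history.

The test answers the company's question at the level it was asked. Let's send the conclusion as written: the European livestock lineage is present in the first collection, accounting for 30 of its 40 isolates, and absent from the second collection.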